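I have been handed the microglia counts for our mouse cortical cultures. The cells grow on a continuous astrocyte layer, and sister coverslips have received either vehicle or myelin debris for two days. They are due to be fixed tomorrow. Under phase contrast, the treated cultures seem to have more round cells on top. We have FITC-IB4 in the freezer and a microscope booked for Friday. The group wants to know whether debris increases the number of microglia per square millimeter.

I should base the total on Iba1 and keep IB4 for the round subset. In mixed rat cultures, IB4 can stain round, activated microglia brightly while ramified cells fade into the astrocyte background. Lowering the threshold just admits that background. If half my vehicle cells are ramified, I could miss up to half, and simple rounding after treatment could look like a doubling. The evidence is qualitative and comes from rat, so I need to check our mouse cells.

I will fix in 4% paraformaldehyde for 25 minutes, permeabilize with 0.1% Triton X-100, and block in 2% donkey serum for two hours. Rabbit anti-Iba1 goes on overnight at 4°C. I will start at 1:800 and titrate on spare vehicle coverslips until fine processes show, then stain all the sisters together. Next come an hour of Cy3 secondary, a nuclear counterstain, and FITC-IB4 in calcium-containing buffer.

I need at least ten random fields per culture, taken at fixed settings and chosen without viewing FITC. Every nucleus inside an Iba1-positive body counts, whatever the cell's shape. For round, IB4-bright cells, I will set intensity and size limits against coded images scored by hand, then lock them.

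My report will give Iba1-positive cells divided by imaged area, along with the round fraction, meaning round, IB4-bright, Iba1-positive cells divided by all Iba1-positive cells. Before calling a shift activation, I will want MHC II staining too.

For the check, I will score vehicle images in the lectin channel alone, judging brightness against neighboring astrocytes, and then reveal Iba1. That gives the share detected for round and ramified cells separately. A sugar-competition control would only test specificity. Unless lectin matches Iba1 here, I cannot use it alone for future totals.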